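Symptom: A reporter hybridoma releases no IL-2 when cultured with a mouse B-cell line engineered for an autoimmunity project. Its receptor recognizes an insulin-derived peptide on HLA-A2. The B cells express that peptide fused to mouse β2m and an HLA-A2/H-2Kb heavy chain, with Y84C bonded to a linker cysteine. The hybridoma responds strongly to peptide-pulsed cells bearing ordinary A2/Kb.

Suspect the presenting construct. Chimeric trimers combining mouse β2m with this disulfide trap can be wholly nonstimulatory, and swapping to Y84A can fail too. Rebuild with human β2m, restore tyrosine 84, remove the linker cysteine and introduce H74L, counting from the mature heavy chain. Stain for human β2m, then repeat the IL-2 assay alongside pulsed cells and an irrelevant-peptide construct. This redesign has the best support, though evidence is thin and nobody knows which change restores recognition. If it stays silent, test β2m species and groove changes individually.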